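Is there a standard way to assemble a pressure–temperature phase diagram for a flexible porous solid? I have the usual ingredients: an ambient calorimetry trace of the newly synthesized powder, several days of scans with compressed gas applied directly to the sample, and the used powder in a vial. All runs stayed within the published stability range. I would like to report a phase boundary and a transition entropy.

Best answer: Remeasure the powder in that vial as though it were a new compound before you combine anything. Published stability limits hold for the medium used to establish them. Gas that penetrates the pores can cause lasting changes within hours under much milder conditions, displacing the transition by tens of kelvin and disabling much of the sample, partly through conversion to a dense polymorph. Joining fresh and pressurized data could put two materials on one diagram.

Run a broad ambient-pressure scan, since the peak may be small and far from where you left it. Display this result alongside the pressure data, but fit the boundary only to pressurized points, as venting probably releases some gas.

Then obtain mass fractions by diffraction above and below the transition. Subtract the dense and untransformed fractions from one to get the active fraction. Quote the entropy change per total mass, together with that value divided by the active fraction.

The evidence rests on one framework and one gas. Expose fresh portions for progressively longer periods to see whether yours changes and when it settles.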